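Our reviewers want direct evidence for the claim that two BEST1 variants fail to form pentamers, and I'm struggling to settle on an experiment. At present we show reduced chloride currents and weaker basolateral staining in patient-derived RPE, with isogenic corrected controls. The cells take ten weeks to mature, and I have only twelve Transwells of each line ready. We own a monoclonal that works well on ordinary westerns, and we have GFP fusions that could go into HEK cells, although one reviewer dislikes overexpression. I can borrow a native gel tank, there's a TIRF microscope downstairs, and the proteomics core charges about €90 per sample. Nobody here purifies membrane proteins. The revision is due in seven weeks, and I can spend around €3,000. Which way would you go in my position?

I'd run blue native PAGE on the endogenous BEST1 in your existing RPE. It addresses assembly in the relevant cells, uses your isogenic controls and avoids the overexpression objection. Gels, reagents and markers should cost roughly €1,000. Add about €400 for an antibody against another BEST1 region, since even a polyclonal may show smaller species clearly yet miss a pentamer whose epitopes are hidden.

You can't replace those Transwells in time, so spend the first two weeks optimising on transfected HEK cells, then confirm on two corrected wells. Compare 1% digitonin with 0.5 to 1% dodecyl maltoside, extracting for 30 minutes on ice, and load 10 to 20 µg of cleared extract on 3 to 12% gels. Titrate both antibodies on native blots immediately, since they may miss folded protein. Soaking the gel in SDS before transfer to PVDF often solves that.

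In weeks three to five, run three or four replicates per line, from separate differentiations if possible, keeping the remaining wells in reserve. The pentamer is about 340 kDa but will run higher with bound detergent and lipid. Treating control extract with increasing SDS may give a ladder of intermediates that lets you count subunits. Probe duplicate blots, one with each antibody. A specific pentamer band with either means some assembles, although intensities won't reliably give the fraction. Run total, soluble and pellet fractions on ordinary westerns to distinguish failed assembly from degradation or insolubility. Include diluted control extract to match the variants' BEST1 levels.

Seeing only smaller forms with both antibodies, alongside your reduced currents, supports impaired assembly or stability, though both could miss a pentamer. For supporting evidence, or as a fallback, crosslink two or three wells per line with DSS, after titrating 0.1 to 1 mM in HEK cells, and blot from a 3 to 8% Tris-acetate gel. I'd only attempt TIRF bleaching steps if someone downstairs does them routinely, because dark GFP makes five subunits hard to distinguish from four. Proteomics on gel slices would quickly consume your budget, so save it for the pentamer region if results conflict.

Be prepared to soften the claim, because assembled channels that traffic poorly or turn over quickly would also explain your current data. If the patients are heterozygous, the wild-type allele can supply pentamers too, so include each variant expressed alone at low levels in HEK cells, probed for both BEST1 and GFP, and explain to the reviewer why that is necessary.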